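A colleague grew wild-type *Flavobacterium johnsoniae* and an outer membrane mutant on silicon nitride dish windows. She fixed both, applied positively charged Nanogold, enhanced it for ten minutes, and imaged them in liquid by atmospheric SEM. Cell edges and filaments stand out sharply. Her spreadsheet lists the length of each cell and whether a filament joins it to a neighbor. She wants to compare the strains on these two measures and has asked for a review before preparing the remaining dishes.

Her preparation suits the question, and she should continue with it.

Gold alone becomes a problem when the objects being counted are released membrane vesicles. These can stay indistinct beside well-labeled cells, probably because their small surfaces collect too little metal. Counting them calls for a further stain of osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead. Her spreadsheet, however, records only cell lengths and connecting filaments, and enhanced gold shows both well. Counterstaining would add an overnight incubation and several toxic reagents that these measurements do not need.

She can prepare the remaining dishes at room temperature as follows, handling the fixative in a fume hood.

1. Fix the cells for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate at pH 7.4, and rinse them.
2. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes.
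3. Wash with distilled water, starting with three changes of three minutes each.
4. Enhance the gold for 10 minutes, and repeat the washes.
5. Cover the sample with about 10 mg/mL glucose to scavenge radicals formed by the beam.
6. Image at 30 kV, using a magnification of up to about 20,000× that keeps whole cells and their neighbors in view.

She should choose fields by the same rule for both strains, apply one definition of a connecting filament throughout, and use independently grown cultures as her replicates. Her report should also say that the images cover only material retained within roughly 2–3 µm of the film, so the findings describe the attached layer and may not hold for cells floating above it.

The dishes she has already imaged do not need repeating. She can compare the cell lengths and the proportions of connected cells as planned.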